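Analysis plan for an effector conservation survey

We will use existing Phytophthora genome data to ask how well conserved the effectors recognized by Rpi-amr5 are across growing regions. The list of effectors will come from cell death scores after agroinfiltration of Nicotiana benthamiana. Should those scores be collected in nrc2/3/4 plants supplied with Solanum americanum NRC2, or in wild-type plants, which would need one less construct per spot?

We will collect the scores in nrc2/3/4 leaves, co-delivering Rpi-amr5, 35S-driven S. americanum NRC2 and one effector at an OD600 of 0.2. This gives effector-dependent death at three days without visible background. In wild type, Rpi-amr5 activates the resident NRC helpers and kills by itself, so the survey would fill with effectors that it does not recognize. S. americanum NRC3 will not be substituted, since Rpi-amr5 also kills with it in the absence of an effector.

An effector will count as a hit when its spot dies, the neighboring spot with only sensor and helper stays healthy, and a retest with an unrelated sensor and the same helper shows no death.

We will not assume that this captures every recognized effector. Candidates, including plausible ones that scored negative, will also be co-expressed with Rpi-amr5 in susceptible S. americanum SP2271 at an OD600 of 0.5 and read at five days. Remaining negatives will be coded as inconclusive. Conservation will be calculated for the effectors that show Rpi-amr5-dependent death in either host.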